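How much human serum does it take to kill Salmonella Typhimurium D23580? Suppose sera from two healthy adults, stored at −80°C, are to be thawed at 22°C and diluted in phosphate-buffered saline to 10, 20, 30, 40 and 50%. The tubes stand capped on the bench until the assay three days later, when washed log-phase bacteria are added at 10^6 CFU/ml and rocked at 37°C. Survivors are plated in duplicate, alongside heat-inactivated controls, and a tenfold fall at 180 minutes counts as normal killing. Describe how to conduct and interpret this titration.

The obvious reading is that the lowest serum concentration reducing 10^6 CFU/ml to 10^5 or fewer at 180 minutes is the amount each donor needs for normal killing.

The three days on the bench undermine that. Antibody will survive, but complement loses substantial activity over days at room temperature, and dilution in saline does not protect it. A titration deliberately makes complement limiting, so any loss pushes the endpoint upward, and even 50% serum might fail. Heat-inactivated controls cannot reveal this, because they lack activity either way, and having both donors' tubes stand equally long simply biases both results.

Instead, thaw fresh aliquots on the assay day, keep them on ice, and dilute just before adding bacteria, preferably in saline containing calcium and magnesium. Plate at time zero and 180 minutes, average the duplicates, and confirm that heated serum does not kill. Report each donor's lowest final concentration giving a tenfold fall. Only the endpoint from fresh dilutions holds, since the three-day-old tubes would probably overstate the serum required.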